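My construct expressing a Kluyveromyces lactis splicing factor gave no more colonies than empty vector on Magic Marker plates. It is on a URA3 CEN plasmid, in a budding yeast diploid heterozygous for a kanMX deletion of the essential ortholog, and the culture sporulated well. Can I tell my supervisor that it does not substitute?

Dissect tetrads before calling this or any plating negative. Plating can miss roughly a third of rescues, including partial and even native-gene rescue. Grow at least twenty tetrads nonselectively for a week, aiming for fifteen plasmid-bearing wild-type spores. Recurring small or third survivors count as rescue if they are G418-resistant, Ura-positive, and 5-FOA-sensitive. Say no only if none appear, the native gene rescues in parallel, and empty-vector deletion spores die. Evidence is limited and mixed across labs, so check your plates against your tetrads.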